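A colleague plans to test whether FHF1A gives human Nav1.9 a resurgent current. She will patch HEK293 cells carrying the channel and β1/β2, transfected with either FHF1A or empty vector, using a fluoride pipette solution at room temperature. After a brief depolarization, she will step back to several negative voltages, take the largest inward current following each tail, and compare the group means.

That readout could make the empty-vector cells look resurgent. In this preparation Nav1.9 develops a slow, lasting current regardless of FHFs, while A-type FHFs add a fast hump. She should locate the hump by overlaying normalized traces from both groups, then take its maximum between 4 ms and the onset of slow current, relative to the peak transient at −30 mV. This timing is serviceable, though it may clip the peak. Subtracting the later current would understate the hump. I recommend measuring early and reporting the slow current separately, after 990 ms of repolarization.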